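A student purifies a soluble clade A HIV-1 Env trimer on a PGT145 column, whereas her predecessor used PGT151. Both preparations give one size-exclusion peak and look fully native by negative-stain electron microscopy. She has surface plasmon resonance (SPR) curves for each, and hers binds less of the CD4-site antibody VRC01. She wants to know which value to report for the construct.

**1. How can one construct give two answers?**

Cells secrete a mixture of differently glycosylated trimers, and each column keeps the molecules its antibody binds well. Those molecules bring all their glycans along, so selection at the apex can shift binding at the distant CD4 site. Negative-stain images cannot resolve these differences.

**2. What should she do next?**

Repeating the old samples would confound column with harvest. She should divide one harvest among PGT145, PGT151 and the less selective 2G12, then apply identical size exclusion. Next she should test every major epitope cluster at matched SPR capture levels, without treating any epitope as a constant standard. Site-specific glycan mass spectrometry can show whether glycan differences accompany the shifts, although it cannot prove cause.

**3. What should she expect and report?**

PGT145 material may bind less CD4-site and V3-glycan antibody than the other two. That expectation rests on one genotype, so she must measure its direction and size herself. She should report each value with the column that produced it.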